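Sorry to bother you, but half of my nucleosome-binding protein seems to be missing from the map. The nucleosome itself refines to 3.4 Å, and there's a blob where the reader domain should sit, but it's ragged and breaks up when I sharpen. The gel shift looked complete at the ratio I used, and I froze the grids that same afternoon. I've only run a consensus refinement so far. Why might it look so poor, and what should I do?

Most likely the reader moves relative to the nucleosome, which dominates the alignment, or occupies only some particles. Both are common, and a complete gel shift doesn't guarantee that binding survives freezing.

Run 3D classification without alignment, using a generous soft mask around the blob and four to eight classes. Check both nucleosome faces, using C2 symmetry expansion if appropriate. Empty classes indicate low occupancy, while shifted blobs indicate motion. Refine the best bound class locally, including neighbouring histones, and filter by local resolution, since global sharpening shreds weak density.

If few particles are bound, refreeze with a two- to fourfold excess of reader in about 50 mM salt, then try GraFix or 0.05% glutaraldehyde for ten minutes on ice, quenched with Tris. Anything flexibly linked may stay invisible regardless.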